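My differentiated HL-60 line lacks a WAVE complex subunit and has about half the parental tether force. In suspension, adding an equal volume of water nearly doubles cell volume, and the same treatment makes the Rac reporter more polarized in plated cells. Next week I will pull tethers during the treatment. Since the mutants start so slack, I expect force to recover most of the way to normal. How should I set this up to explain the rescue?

Plan around an after-to-before force ratio of about 1.0, and make the experiment precise enough for that outcome to be informative. Your area requirement is 2^(2/3), or about 1.6 times baseline, and neutrophil folds allow roughly twice baseline. They seem to open with little added tension, and starting slack does not imply a bigger response. Not every lab finds a flat response, so test both lines.

1. Measure force and volume in plated cells, before dilution and when Rac responds. Follow the same cells, and give others an isotonic mock exchange.
2. Set a meaningful threshold beforehand, perhaps 15% in force, and use pilot variability to choose enough pairs for the confidence interval to exclude it.
3. Demonstrate sensitivity by inhibiting Arp2/3 in parental cells.
4. Square the force ratios to obtain apparent tension ratios, assuming unchanged bending rigidity.

The Rac rescue does not itself show that tension recovered. If force stays level, a brief rise remains possible, but consider curvature, shape and osmotic side effects. Test whether confinement in isotonic medium also restores polarity.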